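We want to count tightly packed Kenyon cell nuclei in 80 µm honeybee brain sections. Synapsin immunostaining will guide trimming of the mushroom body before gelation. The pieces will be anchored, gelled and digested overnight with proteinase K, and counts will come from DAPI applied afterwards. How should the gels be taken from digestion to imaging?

Labelling followed by harsh processing invites the mistake of writing off a signal that is still recoverable. Alkaline DNA extracts, for example, can be sequenced after clean-up even though alkali separates the paired strands that the method needs. Similarly, digested bee sections can still bind antibodies, and skipping a second staining round may leave synapses needlessly dim.

That loss matters only if the answer depends on antibody signal after digestion. Here synapsin has done its job before gelation, and brighter synapses could not change a count made from DNA staining.

Proceed directly. Wash the gels in PBS, apply DAPI, expand through six 15-minute water changes, and count the nuclei in confocal stacks.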